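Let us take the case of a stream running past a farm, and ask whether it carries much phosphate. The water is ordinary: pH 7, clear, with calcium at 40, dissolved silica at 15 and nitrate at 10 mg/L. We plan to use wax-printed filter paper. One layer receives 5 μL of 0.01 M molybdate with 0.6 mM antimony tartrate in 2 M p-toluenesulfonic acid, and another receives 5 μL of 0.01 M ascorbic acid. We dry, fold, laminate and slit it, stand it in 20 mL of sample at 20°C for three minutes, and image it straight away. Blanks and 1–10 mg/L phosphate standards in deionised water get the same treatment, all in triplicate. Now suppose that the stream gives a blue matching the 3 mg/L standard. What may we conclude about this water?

Our camera sees reduced molybdenum blue, so we should ask what could make that colour in phosphate-free water. Silicate is the obvious candidate, since it also forms a reducible molybdate complex and our standards contain none.

We have about 250 μM silica against about 32 μM phosphate, so roughly an eighth of the silica would need to react to mimic the whole signal. However, silicomolybdate formation favours milder acid and is slow under these conditions. We have strong acid, antimony to speed the phosphate reaction, and only three minutes at 20°C before imaging. Without phosphate, we would expect something close to the blank.

Arsenate also gives blue, but we would need milligrams per litre, far above ordinary stream levels. As for hiding the signal, this much calcium will not precipitate phosphate in the acid zone, and nitrate at this level barely reacts with the reagents.

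We may conclude that the sample contains roughly 3 mg/L of reactive phosphate, mainly orthophosphate. If our standards are expressed as phosphate, that is about 1 mg/L of phosphorus, which is high for a stream and ample to encourage algal growth. The reading does not measure total phosphorus or identify the farm as the source.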